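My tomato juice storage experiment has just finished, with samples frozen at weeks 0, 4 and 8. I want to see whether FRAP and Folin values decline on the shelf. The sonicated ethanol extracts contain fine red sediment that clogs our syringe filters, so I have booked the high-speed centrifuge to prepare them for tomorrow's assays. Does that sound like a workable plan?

I would leave that sediment in for the reactions. It may still carry reducing compounds, and spinning it away can sacrifice as much Folin signal as filtering first, possibly around a third. If storage changes the share held on particles, your supernatants could show a misleading trend.

Tomorrow, shake each extract before pipetting and run both reactions on the suspension. Only then filter through 0.22 μm Nylon 66, reading each filtrate at once. Filtration may still be slow, so offset the start times to keep incubations equal. Standards and reagent blanks need the same treatment. Confirm that filtering does not strip colour from reacted standards, that two dilutions agree, and that you have accounted for background with a filtered sample blank without colour reagent.

I cannot say how large the effect is in tomato. Use your centrifuge booking to clear parallel portions from weeks 0 and 8, then calculate 100 × (1 − result clarified before / result clarified after). If both percentage losses are negligible, your original plan is reasonable.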